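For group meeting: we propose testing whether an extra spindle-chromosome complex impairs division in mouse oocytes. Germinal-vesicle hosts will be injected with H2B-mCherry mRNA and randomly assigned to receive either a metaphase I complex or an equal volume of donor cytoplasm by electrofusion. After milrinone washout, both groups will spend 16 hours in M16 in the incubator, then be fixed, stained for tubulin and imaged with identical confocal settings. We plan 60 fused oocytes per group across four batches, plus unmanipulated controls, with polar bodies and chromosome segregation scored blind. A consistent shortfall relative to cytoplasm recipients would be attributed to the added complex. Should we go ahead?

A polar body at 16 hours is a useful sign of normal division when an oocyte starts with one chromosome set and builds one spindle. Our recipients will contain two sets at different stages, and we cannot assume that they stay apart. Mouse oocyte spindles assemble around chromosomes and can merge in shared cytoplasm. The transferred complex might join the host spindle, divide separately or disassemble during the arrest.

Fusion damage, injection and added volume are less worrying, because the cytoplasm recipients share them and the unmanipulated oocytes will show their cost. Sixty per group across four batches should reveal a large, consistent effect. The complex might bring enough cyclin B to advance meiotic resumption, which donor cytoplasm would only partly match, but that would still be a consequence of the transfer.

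What matters, then, is whether the readout supports the particular claim we intend to make. We are asking whether fewer recipients have divided properly by 16 hours. Because we score chromosomes and spindles as well as polar bodies, we can recognize persistent separate spindles or failed segregation. We will not learn the route each oocyte took, but a shortfall would be real whether or not its spindles had merged along the way.

Could observing the cells produce that shortfall? Extra fluorescent chromatin might make living recipients more vulnerable to illumination, and matching the settings would not cancel that. Our oocytes, however, mature in the incubator and are already fixed when the laser reaches them, so it cannot influence their division.

We should run the experiment as written, with random assignment, four batches and blind scoring of the fixed cells. If complex recipients consistently fall behind cytoplasm recipients, we can reasonably report that the added complex impairs division by 16 hours.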